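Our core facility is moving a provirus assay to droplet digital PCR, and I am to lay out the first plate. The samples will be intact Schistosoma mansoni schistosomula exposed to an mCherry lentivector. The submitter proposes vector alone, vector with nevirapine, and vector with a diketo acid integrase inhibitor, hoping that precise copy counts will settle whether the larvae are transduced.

Droplets improve counting, but they cannot make a drug act inside a worm. All three groups may read alike even with successful integration, so this layout cannot settle the question.

I will request a fourth group, given a matched dose of the same DNase-treated vector after two hours at 65°C. Its early and late cDNA should approach background at 24–48 hours. For each of two retrotransposon anchor sets, my plate will pair preamplified DNA with equally diluted, unamplified DNA. The ratio of their copy counts should be clearly higher for active vector.

I will also reserve DNA for junction sequencing, requiring a vector end and at least 30 uniquely mapped host bases at mapping quality 30. After deduplicating and merging within 250 bases, I will tally direct joins between the vector's terminal CA and host DNA. Those joins, together with loss of signal on heating, will decide the call.

The drug wells can remain exploratory, with a mammalian reagent check, since the sparse evidence leaves room for slight inhibition.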